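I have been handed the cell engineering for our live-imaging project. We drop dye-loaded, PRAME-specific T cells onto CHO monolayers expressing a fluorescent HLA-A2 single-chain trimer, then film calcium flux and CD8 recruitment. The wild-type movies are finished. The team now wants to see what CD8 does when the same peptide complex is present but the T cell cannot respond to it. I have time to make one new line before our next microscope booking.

I should make V152E in the PRAME trimer, counting from the start of the mature heavy chain. My reflex was K66A, but its reputation comes from other peptides, and a partly damaged ligand can still fire a T cell. Using a microscope does not change that, since very little agonist is needed for a calcium signal. K66A might also put less trimer on the surface, tether or no tether, and I could mistake scarce ligand for poor CD8 recruitment.

V152E has only been shown to silence a couple of specificities, so I must test ours. I will pick bright clones matched to wild type by surface antibody staining, because the fluorescent tag also reports protein inside the cell. After a three-hour coculture, I want CD107a, IFN-γ and TNF no higher than with untransfected CHO cells, and I want the calcium traces at background too. To verify CD8 function, I will check by transient transfection that a nonstimulatory V152E trimer boosts responses to a little coexpressed agonist. My figure legend will say "nonactivating", since I will not have measured TCR binding.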